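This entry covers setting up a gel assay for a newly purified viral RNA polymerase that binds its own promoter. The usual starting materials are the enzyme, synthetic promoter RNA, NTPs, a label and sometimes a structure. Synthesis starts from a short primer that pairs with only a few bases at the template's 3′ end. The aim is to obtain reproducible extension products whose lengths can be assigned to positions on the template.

1. Locate the template base at +1, the incoming nucleotide site, in a pre-initiation structure, and see whether the next base is sequestered. The protein controls access to these bases, so duplex stability is a poor guide.

2. Design the primer to end opposite the +1 base. On a rigidly held template, one further match can abolish activity. Without a structure, compare overlaps of two and three bases in otherwise identical primers.

3. Run each primer without the NTP that matches +1, provided the template still allows extension. Repeat with that NTP added, and then with all four. This is the decisive test, because a poorly seated primer may extend weakly until that NTP is present, when it is probably outcompeted.

4. Shorten the overlap if the product disappears instead of growing. Never approve a primer from a partial mix alone.

5. Include a reaction without primer, using a labelled NTP, to reveal unprimed synthesis. An empty lane excludes neither competition nor active enzyme, since a polymerase can bind an NTP without initiating from it.

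6. Prime another such reaction with a dinucleotide complementary to the first two template bases. Product here shows that the enzyme works and points to failed initiation in the other lanes.

7. Stall synthesis by omitting a nucleotide to verify the register. Product length equals primer length plus the last template position copied, minus the overlap. Bands about two nucleotides longer can come from misincorporation.

8. Interpret complete reactions with care. A template joining both promoter ends may yield two long products about ten nucleotides apart, possibly from stopping before or reading through the bound 5′ hook.

9. Repeat these checks for each enzyme. The effect rests on qualitative gels with little variety of enzyme or primer, and competition is inferred. Two matches are not always best: influenza polymerase seats its template one position further in and accepts capped primers with either ending. Enzymes that let the template slide may also be tolerant, and long, preannealed duplexes fall outside this reasoning.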